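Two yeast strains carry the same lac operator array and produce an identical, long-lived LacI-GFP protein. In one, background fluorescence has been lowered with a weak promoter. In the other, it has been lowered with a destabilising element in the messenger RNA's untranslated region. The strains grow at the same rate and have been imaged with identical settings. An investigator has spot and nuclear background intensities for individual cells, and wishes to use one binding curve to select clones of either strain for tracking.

A single curve is appropriate here. Equal free concentrations can give unequal occupancy when one protein is degraded faster while bound, since Kd,app = (koff + kdeg)/kon, where the constants describe dissociation, protein degradation and association. This is why attaching a degron to a tight binder can dim its spots severely.

In these strains, however, the unstable molecule is the RNA. Destroying a transcript reduces synthesis, as a weak promoter does, and removes no repressor from an operator. The protein is identical, so all three constants are shared, and a given free concentration produces the same occupancy.

Proceed with the ordinary analysis. Correct for autofluorescence using unlabelled cells, pool the strains, and plot background-subtracted spot intensity against nuclear background, B. Locate the plateau and fit spot/plateau = Bⁿ/(Kⁿ + Bⁿ), allowing n to vary. Here K is the background at half saturation, and no conversion to molar units is needed for choosing clones. Select those with the lowest background that still lie near the plateau, whichever strain they come from.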